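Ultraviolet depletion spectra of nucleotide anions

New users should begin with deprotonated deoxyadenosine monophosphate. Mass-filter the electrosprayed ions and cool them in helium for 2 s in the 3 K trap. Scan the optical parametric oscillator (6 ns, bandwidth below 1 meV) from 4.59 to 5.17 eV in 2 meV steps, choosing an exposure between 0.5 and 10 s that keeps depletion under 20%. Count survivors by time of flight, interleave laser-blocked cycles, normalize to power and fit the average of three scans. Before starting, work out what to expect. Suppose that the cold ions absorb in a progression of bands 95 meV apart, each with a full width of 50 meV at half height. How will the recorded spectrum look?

The scan covers 580 meV, enough for about six bands at 95 meV spacing. Steps of 2 meV put 25 points across each band's width, so the shapes will be well sampled.

The recorded profile is the molecular absorption convolved with the laser's spectrum, so could the laser set the widths? Its bandwidth would need to be tens of meV, and it is below 1 meV. Even if the widths added directly, a 50 meV band would broaden by less than 2%, which is negligible. Keeping depletion under 20% also keeps the response close to linear.

Because the spacing is nearly twice the width, neighbouring bands will overlap in their wings while retaining distinct maxima. For bands of similar strength, the valleys will lie at roughly a sixth to a half of the peak height, depending on line shape.

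Expect about six broad, clearly distinguishable depletion peaks, seen as dips in the survivor count, 95 meV apart and each about 50 meV wide. Those widths belong to the ions.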